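Dear colleague,

Collagen IV staining is supposed to outline the brain's blood vessels, so that one can measure how much of them is covered by cells called astrocytes. In rats, the best-covered stretches often stain faintly or vanish, possibly because the covering keeps antibodies away. Those stretches drop out, and coverage is underestimated.

I mention it because anything applied from outside can report only on what it reaches. A well-protected target is easily mistaken for a missing one.

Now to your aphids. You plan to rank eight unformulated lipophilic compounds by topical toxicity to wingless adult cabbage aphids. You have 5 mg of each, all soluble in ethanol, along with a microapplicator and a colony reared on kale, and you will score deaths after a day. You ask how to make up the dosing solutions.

Your targets are sheltered too, so a weak response could simply mean that little arrived. Read your compound for the antibody, and the aphid's powdery wax and cuticle for the astrocytes. You could end up ranking ease of delivery, and throwing away your most potent molecule.

The microscopist can try sending another label through the bloodstream, but a contact assay has to work from outside. In Asian citrus psyllids, a lipophilic insecticide can be fully dissolved and still appear inactive until a trace of nonionic surfactant is included, probably to spread it over the wax and assist entry. I suspect the same of your aphids, though the evidence is narrow.

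Start with 0.01% Tween-80 in ethanol for every dose and control, and confirm that this vehicle kills fewer than 10%. Pilot matched doses with and without Tween, each with its own control, to see whether it helps. Only if both fail should you try other solvents or higher doses.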